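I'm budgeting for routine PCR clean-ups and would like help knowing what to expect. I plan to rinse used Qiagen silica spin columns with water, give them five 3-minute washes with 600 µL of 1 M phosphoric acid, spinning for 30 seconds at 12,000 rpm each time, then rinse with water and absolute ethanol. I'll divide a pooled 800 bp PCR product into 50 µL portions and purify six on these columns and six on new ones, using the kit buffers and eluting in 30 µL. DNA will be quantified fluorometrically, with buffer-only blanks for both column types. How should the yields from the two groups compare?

Reuse would cost you yield if the acid damaged the membrane, but silica is very resistant to dilute acid. It is attacked by strong alkali, hydrofluoric acid or hot concentrated phosphoric acid, and fifteen minutes in 1 M phosphoric acid at room temperature comes nowhere near those conditions. The rinses remove the acid, and the kit buffer restores the salt and pH needed for binding. An 800 bp product is also well within the efficient recovery range, and your blanks will reveal any background signal.

Expect essentially the same yield from both groups, roughly 80 to 90% of input, with any difference comparable to ordinary variation between columns.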